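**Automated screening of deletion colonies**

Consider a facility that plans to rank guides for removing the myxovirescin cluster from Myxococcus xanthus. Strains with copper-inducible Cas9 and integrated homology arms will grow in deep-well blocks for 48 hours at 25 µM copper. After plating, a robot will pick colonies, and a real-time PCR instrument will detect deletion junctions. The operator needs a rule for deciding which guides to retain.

Every guide here is judged at one mild copper dose. However sensitive the instrument, that can reject usable guides, because some yield deletions only after a short exposure far above the growth-stopping level. Expect roughly 1–2% from those, bearing in mind that this rests on a handful of deletion colonies.

Give each negative guide a second pass. Grow its strain without copper, apply 200 µM for about 4 hours, and plate liberally without copper. Screen three or four 96-well plates of colonies. Retain guides with confirmed deletions and replace the rest.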